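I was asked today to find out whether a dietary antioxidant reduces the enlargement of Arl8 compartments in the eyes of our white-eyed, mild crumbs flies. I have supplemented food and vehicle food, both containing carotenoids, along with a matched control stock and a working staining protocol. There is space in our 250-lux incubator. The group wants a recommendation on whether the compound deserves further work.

I need untreated mutants to develop the enlargement first. It depends on light, so that incubator might leave nothing to rescue. I will house every group for five days at 2,100–2,500 lux with 12-hour dark nights, comfortably within the ten days this allele tolerates.

Nobody knows the lowest adequate brightness, so I will check vehicle groups for orderly Arl8 rows in controls, bigger spots in mutants and intact rhabdomeres before judging the compound. If we try another mutant, I must work out its exposure afresh, since this schedule could damage its retina.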